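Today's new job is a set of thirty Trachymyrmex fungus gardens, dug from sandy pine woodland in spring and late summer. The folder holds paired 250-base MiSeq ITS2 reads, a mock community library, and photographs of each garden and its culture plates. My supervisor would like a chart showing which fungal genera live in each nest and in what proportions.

My first instinct is to skip truncation, since ITS2 varies in length, and let DADA2 do the rest. But truncQ=2 barely trims anything, and some taxa lose read quality midway. For Trichoderma that can happen near forward base 125. Those pairs would fail filtering or merging, and an overgrown garden could appear to be almost pure cultivar. Allowing more expected errors wouldn't make the tails merge. I need to cut them off before the filter sees them.

First, I'll strip primers and read-through and plot quality in both directions, nest by nest. Sudden drops or spreading quartiles in a few gardens could reflect what grows there. Clean plots won't rule out rare affected fungi.

Second comes the step that matters most. Every library goes through paired-end Trimmomatic with SLIDINGWINDOW:5:20, ending each read where five consecutive bases first average below 20. I'll keep pairs with both mates left.

Third, I'll use filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50, learn errors from those reads, denoise and merge. DADA2 accepts the uneven lengths.

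Fourth, I'll follow each nest's retention from raw to merged pairs and look into any unusually heavy loss.

Fifth, I'll rerun without Trimmomatic and take log2(trimmed share / untrimmed share) per genus and nest. Newly appearing genera get their own list. I'll keep counts alongside, since the cultivar's share could fall without it losing any reads.

Sixth, I'll compare the results with the photographs, plates and mock, checking that the mock includes the genera I expect. If it was mixed by DNA mass, genome sizes and ITS copy numbers will make agreement approximate.

These window settings aren't established as the best, and they could cost me long amplicons, because mate lengths must add up to at least the amplicon length plus 12. If those vanish, I'll try a milder threshold, concatenation or forward reads alone before drawing the chart.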